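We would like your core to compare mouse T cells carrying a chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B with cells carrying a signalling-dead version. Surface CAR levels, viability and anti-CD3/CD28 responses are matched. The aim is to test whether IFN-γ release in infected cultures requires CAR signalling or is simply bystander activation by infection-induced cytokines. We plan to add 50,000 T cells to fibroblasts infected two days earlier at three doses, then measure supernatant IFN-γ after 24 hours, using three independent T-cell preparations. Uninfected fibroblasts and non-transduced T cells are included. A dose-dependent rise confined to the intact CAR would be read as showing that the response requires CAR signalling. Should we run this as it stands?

The first requirement is that antigen be available during co-culture. Glycoprotein B is a late protein that reaches the cell surface, and the viral cycle takes roughly a day, so it should be present from 48 to 72 hours after infection. The highest dose could destroy enough fibroblasts to flatten the response, but three doses provide cover, and target loss would not create a rise confined to the intact CAR.

The next is sufficient signal. If only a tenth of the 50,000 cells responded, each releasing an illustrative 0.1 pg, the yield would be 500 pg. In 0.2 to 1 mL, that is well above ordinary ELISA detection limits. So few T cells are also unlikely to exhaust the medium in 24 hours.

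Infection-induced cytokines should increase with viral dose, so dose dependence alone cannot distinguish the explanations. However, signalling-dead and non-transduced cells meet the same infected cultures, and would reveal a response driven by cytokines alone or by endogenous T-cell receptors. The signalling-dead CAR also controls for binding that holds T cells close to a cytokine source. Matched surface expression, viability and anti-CD3/CD28 responses exclude poor receptor display or general unfitness as reasons for its silence.

Finally, the intact CAR might signal without antigen, but the resulting release would appear on uninfected fibroblasts. Cytokines might still amplify CAR-driven release, or act on cells primed by the CAR. In either case the response would depend on CAR signalling, and the proposed reading claims only that this signalling is required.

The design therefore separates the two stated explanations, with three independent preparations testing reproducibility. A dose-dependent rise confined to the intact CAR would support the intended conclusion, and the experiment should be run as it stands.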